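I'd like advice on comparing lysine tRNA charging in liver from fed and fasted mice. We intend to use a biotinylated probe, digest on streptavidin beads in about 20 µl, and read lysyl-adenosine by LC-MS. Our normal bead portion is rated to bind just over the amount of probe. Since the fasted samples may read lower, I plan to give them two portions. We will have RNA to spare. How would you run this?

A quick run could blame fasting for a drop caused by your beads. Doubling an adequate portion loses roughly 60% of the signal with E. coli phenylalanine tRNA on one bead product. That isn't established for mouse tRNA, so first divide one liver RNA preparation between single and double portions, in replicate. Keep whichever yields more signal, normalized to internal standard and scaled for supernatant volume. Use your spare RNA to strengthen weak peaks, and give fed and fasted samples exactly the same RNA input and bead portion.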